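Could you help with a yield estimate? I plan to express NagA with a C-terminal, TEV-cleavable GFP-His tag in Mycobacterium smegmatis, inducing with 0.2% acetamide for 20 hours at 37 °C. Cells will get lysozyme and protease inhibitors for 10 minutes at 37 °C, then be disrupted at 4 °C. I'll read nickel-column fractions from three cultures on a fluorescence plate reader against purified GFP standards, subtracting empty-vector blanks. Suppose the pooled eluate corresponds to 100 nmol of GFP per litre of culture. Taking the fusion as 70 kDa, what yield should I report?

With one GFP per fusion molecule, 100 nmol per litre multiplied by 70,000 g/mol gives 7 mg of fusion per litre of culture.

What could undo that is clipping by host proteases. GFP resists proteolysis and carries your His tag, so any released GFP-His would bind the nickel column, fluoresce and be counted as full-length protein. Empty-vector blanks would not correct for it. The error would be proportional, so 10% free GFP would mean a true yield of 6.3 mg/L, and it would take about half the signal coming from fragments to put you out twofold.

Cleavage on that scale is mainly a worry with poorly folded targets or long, unprotected handling. NagA is a soluble bacterial cytoplasmic enzyme in a bacterial host, and M. smegmatis has no TEV protease. The warm lysis step lasts only ten minutes with inhibitors present, and disruption is cold. Some linker clipping could occur during the 20-hour induction, but nothing here suggests it would account for much of the pool. Your usual purity gel would show it as a band near 28 kDa.

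I would report about 7 mg of NagA-GFP-His per litre, estimated by GFP fluorescence, with the standard deviation across your three cultures. NagA makes up roughly 60% of the fusion's mass, so that corresponds to about 4 mg/L of untagged enzyme before losses during cleavage and repurification.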